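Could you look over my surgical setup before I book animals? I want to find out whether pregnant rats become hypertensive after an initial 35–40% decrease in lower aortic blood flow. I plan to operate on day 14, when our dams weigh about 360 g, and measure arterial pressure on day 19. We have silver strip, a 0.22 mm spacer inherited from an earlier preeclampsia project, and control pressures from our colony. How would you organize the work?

I would replace the spacer first. Clips formed on it will take away something like 85% of distal flow initially, whatever you have heard about this model giving 40%. You would be testing near-occlusion.

Make clips at 0.38, 0.43 and 0.48 mm, and book some pilot dams. Use the middle size first. It comes from older calibration work, so let your own readings decide.

For each pilot, put a transit-time probe on the aorta downstream of the clip location, keeping between the renal arteries and the iliac bifurcation. Without altering anesthesia, take a ten-minute baseline and a five-minute recording after placement. Compute the percentage lost as 100 × (1 − post-clip flow / pre-clip flow). Enlarge the opening if too much is lost and reduce it if too little is, using fine steps because the relationship is nonlinear.

Then run the main cohort with the same clip construction and weight range, recalibrating if either changes. Follow hindlimb movement and fetal survival as well as pressure. Hypertension at this milder setting is not assured.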